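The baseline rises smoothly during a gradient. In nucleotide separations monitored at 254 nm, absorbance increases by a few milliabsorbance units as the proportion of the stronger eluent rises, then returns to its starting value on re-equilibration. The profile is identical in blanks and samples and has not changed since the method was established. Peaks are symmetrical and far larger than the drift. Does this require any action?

No action is needed. The stronger eluent absorbs slightly more at 254 nm than the starting one, so the baseline follows the gradient. A small, reproducible rise that also appears in blanks is normal.

Integrate each peak against its local baseline and keep running a blank with each batch. Subtracting that blank is optional, but can tidy a figure or help with trace peaks. Save a current blank as a reference, and investigate only if the rise grows, becomes irregular or develops peaks of its own. In that case, start with fresh eluents, since impurities in the buffer salts or water are the usual cause.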